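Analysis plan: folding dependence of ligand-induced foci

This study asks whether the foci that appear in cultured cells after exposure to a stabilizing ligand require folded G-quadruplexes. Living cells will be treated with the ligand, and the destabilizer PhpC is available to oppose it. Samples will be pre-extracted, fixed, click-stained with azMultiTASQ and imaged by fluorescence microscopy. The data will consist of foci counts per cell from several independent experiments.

The primary question will be whether the ligand causes a smaller rise over PhpC alone than it does over vehicle. A destabilizer might be expected to remove foci, but under this protocol PhpC can add them, by roughly half in the nucleus and four- to fivefold in the cytoplasm. Directly comparing the combination with ligand alone could therefore miss suppression.

1. Include vehicle (V), ligand (L), PhpC alone (P) and PhpC followed by ligand (PL) in every experiment.
2. Select the lowest subtoxic ligand concentration that consistently increases foci, beginning at 2 µM for pyridostatin. PhpC is a weak binder and may fail against more.
3. Treat with 20 µM PhpC for one hour, add the ligand, and continue for four hours.
4. Pre-extract and fix the cells, incubate with 20 µM azMultiTASQ for one hour, and attach the dye.
5. Score the nucleus, without nucleoli, separately from the cytoplasm. Use the same thresholds throughout an experiment, and trace cells manually where the cytoplasm is too dim.
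6. From each experiment's mean counts, derive L/V, PL/P and R = (PL/P)/(L/V). Test log R against zero with the experiment as the unit. Suppression requires L/V clearly above one and R below one. A nonsignificant difference between PL and P is insufficient.
7. Present P/V as a separate result. Since a raised background compresses ratios, confirm that PL − P is less than L − V and that crowding has not saturated the counts.
8. Seek confirmation by repeating all four conditions with γH2AX, which PhpC alone is not expected to alter. This may require about 10 µM pyridostatin, and any reduction is likely to be partial.

The supporting evidence is noisy, comes from one laboratory and lacks a formal interaction test. The cause of the baseline rise is unknown, and PhpC can lower the signal with N-TASQ, BG4 or QUMA-1. Any change of probe or protocol will therefore require a fresh measurement of P/V.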